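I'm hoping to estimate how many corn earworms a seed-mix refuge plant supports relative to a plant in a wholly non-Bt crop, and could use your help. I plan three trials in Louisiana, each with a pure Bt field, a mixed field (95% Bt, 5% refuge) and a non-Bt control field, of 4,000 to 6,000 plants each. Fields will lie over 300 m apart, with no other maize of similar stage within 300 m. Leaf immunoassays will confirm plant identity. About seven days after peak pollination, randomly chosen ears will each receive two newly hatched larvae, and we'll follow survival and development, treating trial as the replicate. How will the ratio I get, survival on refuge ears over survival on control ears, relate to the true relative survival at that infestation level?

Your ratio should be a good estimate of the true relative survival at two larvae per ear, with no substantial built-in bias in either direction.

The comparison depends on the control ears being effectively free of Bt protein. If Bt pollen fertilised many of their kernels, control survival would fall and your ratio would be too high. At your spacing, that is very unlikely. Maize pollen is heavy, mostly settles within metres to tens of metres, and stays viable for only hours. The little that travels 300 m must compete with the dense pollen shed by thousands of control plants. As a rough estimate, well under 1% of control kernels would be affected, far too few to shift survival appreciably.

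Refuge plants, by contrast, are surrounded by Bt neighbours, so a substantial share of their kernels will express Bt proteins. That exposure is part of what you want to measure, and infesting a week after peak pollination lets larvae encounter those kernels as they develop. Cannibalism and other natural losses occur in both treatments at the same starting density, so they belong in the comparison too.

Calculate the ratio within each trial, then summarise the three with a confidence interval, which may be fairly wide. A ratio of 0.5, for example, would mean that a refuge ear supports about half as many survivors as an equally infested ear in a wholly non-Bt crop.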